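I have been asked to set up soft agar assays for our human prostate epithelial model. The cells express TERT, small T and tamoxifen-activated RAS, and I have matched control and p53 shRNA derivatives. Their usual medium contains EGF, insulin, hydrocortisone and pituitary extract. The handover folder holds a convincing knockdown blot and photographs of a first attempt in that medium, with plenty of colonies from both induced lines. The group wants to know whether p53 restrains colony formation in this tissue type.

Those crowded controls leave little room to see an increase. In similarly engineered mammary cells, uninterrupted EGF, insulin and hydrocortisone can support colonies despite intact p53, perhaps by removing the stress that engages it. A short deprivation exposes the difference. That evidence is from one mammary system, so I need to test it in prostate cells.

1. I will confirm that the controls have a working p53 response, since deprivation is unlikely to help otherwise.
2. I will compare both lines under continuous and delayed supplementation, each with and without inducer.
3. I will expand them in complete medium without inducer, then wash them in supplement-free medium.
4. On day 0, I will plate in 0.35% agar over a 0.6% base. For the delayed arm, both layers and the overlay will lack all three supplements. Induced wells get inducer in both layers and the overlay. Keeping the supplements out through days 1 and 2 while RAS is active is the essential step.
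5. On day 3, I will feed all three at their usual concentrations, maintaining inducer where assigned. The equilibrated concentration is roughly feed concentration × feed volume ÷ total well volume, so volumes must match across wells.
6. I will refeed every two to three days with complete medium, adding fresh inducer to induced wells, and count at about three weeks.
7. In parallel adherent cultures, I will check RAS induction without supplements and compare survival.

I want sparse controls and plentiful knockdown colonies. Pituitary extract is another growth factor source, so if controls stay high I will withhold that too and try a longer gap. If neither line grows, I will check viability and shorten the gap. Should the lines separate only in the delayed arm, I will report p53-dependent colony formation after transient supplement deprivation, since stress tolerance may contribute.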